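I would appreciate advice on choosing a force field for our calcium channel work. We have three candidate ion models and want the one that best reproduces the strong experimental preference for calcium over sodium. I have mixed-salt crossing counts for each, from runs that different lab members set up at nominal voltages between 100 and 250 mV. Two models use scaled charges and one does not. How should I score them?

Those counts cannot yet support a ranking, because you might just be rewarding whichever model ran at the lowest voltage. The same simulated pore can prefer calcium by tens to one around 100 mV and pass both ions about equally around 200 mV. A good model could therefore look like a failure.

Start by recalculating each run's effective voltage as V = fELz, using its input field E, box height Lz and charge-scaling factor f, which is 1 for the unscaled model. Then choose one target of about 100 mV or less, and rerun any model that misses it with E = V/(fLz). Keep the structure and concentrations identical. Do not try to rescale the old ratios, since there is no established correction.

Allow tens of microseconds per model, and attach counting intervals, because rare sodium crossings may leave candidates indistinguishable. Also score conductance and how strongly calcium suppresses sodium flow relative to a calcium-free run.

The voltage at which selectivity fades may differ between force fields. Your higher-voltage runs, reported separately, will help you check that.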